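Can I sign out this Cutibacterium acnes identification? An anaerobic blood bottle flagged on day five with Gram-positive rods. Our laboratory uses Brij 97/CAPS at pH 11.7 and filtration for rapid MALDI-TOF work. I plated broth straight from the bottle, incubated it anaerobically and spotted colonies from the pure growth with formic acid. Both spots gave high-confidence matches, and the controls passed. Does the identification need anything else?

Yes, sign it out as usual. The concern with C. acnes arises when it goes through that alkaline detergent and a filter: despite its thick wall, it reportedly lyses and is lost, leaving no identification. Experience differs between laboratories, so check tolerance species by species before relying on your rapid route. Your colonies, however, grew from untreated broth and never met the buffer. Confident duplicate matches, passing controls and a consistent Gram stain support the identification, and this isolate needs no recovery experiment.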